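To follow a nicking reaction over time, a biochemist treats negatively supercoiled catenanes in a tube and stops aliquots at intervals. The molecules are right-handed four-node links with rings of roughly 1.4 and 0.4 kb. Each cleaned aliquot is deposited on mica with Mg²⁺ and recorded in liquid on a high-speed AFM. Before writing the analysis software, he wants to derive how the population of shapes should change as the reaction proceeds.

The standard model has molecules opening up as they are nicked, but it assumes that plectonemes survive deposition and ignores the writhe caused by linking.

1. Begin with conservation. An intact ring satisfies ΔLk = ΔTw + Wr. Adsorption can push Wr toward zero while twist absorbs the deficit. With Mg²⁺, expect most plectonemic crossings to go. Confirm this using supercoiled and nicked unlinked plasmids at the same buffer and scan settings.

2. Add the partner ring. Right-handed interlinking induces positive writhe in the larger circle. After nicking, it can form a positive loop encircled by the smaller circle, which concentrates the crossings. Before nicking, negative supercoiling opposes that loop.

3. Mix the populations. Let p be the nicked fraction, and let a and b be the probabilities of clustering for supercoiled and nicked molecules. The clustered fraction is approximately a + (b − a)p. If few plectonemes survive, expect b to exceed a, so **clustering should rise with reaction time**.

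4. Measure that fraction. Count each molecule once, and use its crossing regions and their branches to label it open, taut, bow-tie, clustered or unclassified. Do this before filtering for traceability, since merged crossings carry the signal.

5. Verify the link on well-spread molecules. Sample at 0.5–1 nm per pixel and accept contour lengths within about 7% of expectation. At each crossing, take height profiles along both duplexes. The greater full width at half maximum identifies the upper one.

6. Assess those calls. Reliability is 1 − (smaller width / larger width). Distrust values under about 0.26, recalibrating with hand-labeled crossings from this instrument. With accuracy q per crossing, all four are right with probability about q⁴, which is under half when q is 0.8. Flip the weakest call and see whether the topology changes.

The loop mechanism lacks independent confirmation, and the reversal rests on one geometry with Mg²⁺. Check the first and last aliquots on a gel, and do not extend the prediction to left-handed links, much larger rings or stronger adsorption.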